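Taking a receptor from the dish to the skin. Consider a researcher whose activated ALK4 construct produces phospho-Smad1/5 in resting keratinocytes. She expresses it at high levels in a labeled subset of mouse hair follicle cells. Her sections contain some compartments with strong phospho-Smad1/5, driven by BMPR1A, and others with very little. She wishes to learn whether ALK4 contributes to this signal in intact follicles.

The customary reading treats brighter staining as activity and anything else as failure. Its flaw is that an active receptor can also remove signal. ALK4 and BMPR1A can both use activin type II receptors, so excess ALK4 may deprive BMPR1A of a partner. If Smad2/3 also outcompete Smad1/5 for ALK4, little new signal replaces what is lost. Resting cultures hide this because their baseline is already low.

Predict loss and gain separately. Inspect bright compartments for the former and dim ones for the latter, matching hair cycle stages. Use unlabeled neighbors as staining controls and BMPR1A depletion as the standard for loss.

Then supply more ACVR2A, both alone and with ALK4. A return of signal in the combination, even above normal, suggests titration, though it may also reflect enhanced ALK4 output. To detect direct phosphorylation, deplete Smad2/3 with and without ALK4, and repeat without BMPR1A.

Evidence for sequestration is indirect, and abundant partners may prevent it. Whether ALK4 normally limits BMP signaling must be checked in ALK4-deficient follicles.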